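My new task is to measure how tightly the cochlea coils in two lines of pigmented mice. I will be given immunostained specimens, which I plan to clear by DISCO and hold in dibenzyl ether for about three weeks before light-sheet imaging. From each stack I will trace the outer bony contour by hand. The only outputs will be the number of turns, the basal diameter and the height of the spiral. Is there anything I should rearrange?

Three weeks in dibenzyl ether makes me pause. Beyond one to two weeks there, stained cochleae from pigmented mice nearly always show nonspecific fluorescence in the stria vascularis, mostly in far-red and near-infrared channels. It can be stronger than the antibody signal, and I would put it down, most probably, to the time in solvent. If I were asking which tissues express a marker, I would image within a week or clear in ethyl cinnamate.

However, my outputs are turns, diameter and height, all taken from a bony contour that I follow by eye. I never call anything positive or negative. A glowing stria adds no turn to the spiral and does not move its outer wall, so there is no false positive for me to make.

What I do need is a clear view from base to apex, and the transparency of DISCO suits that. I will check the voxel calibration, use the same landmarks in both lines, and trace without knowing which line is which. The clearing and the schedule can stay as planned.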